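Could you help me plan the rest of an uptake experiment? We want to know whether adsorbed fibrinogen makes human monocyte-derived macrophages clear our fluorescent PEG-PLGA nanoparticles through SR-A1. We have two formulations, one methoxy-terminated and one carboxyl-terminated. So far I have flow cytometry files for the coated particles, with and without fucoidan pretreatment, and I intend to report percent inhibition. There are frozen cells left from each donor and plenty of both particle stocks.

Before reporting inhibition, measure what fucoidan does to your uncoated particles. At saturating doses it can increase uptake of protein-free particles, so your coated signal may combine a boost with a blockade and understate the receptor's role. The evidence is limited to PEGylated polymersomes in serum-free RAW 264.7 cells, and the cause is unknown. This plan will show whether it applies to you.

1. For each formulation and donor, run four conditions together: bare with vehicle, bare with fucoidan, coated with vehicle and coated with fucoidan. Include particle-free wells for both treatments.

2. Wash the cells and work without serum, which would coat your bare controls.

3. Titrate fucoidan on bare and coated particles, including 2.5 mg/mL for 30 minutes before a two-hour uptake. Inhibition may require saturation, so a low-dose negative tells you little. Check viability and surface SR-A1 at your chosen dose.

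4. Subtract the matching particle-free background. Within each donor, calculate R = median fluorescence with fucoidan / median fluorescence with vehicle.

5. Test the coating-by-fucoidan interaction on log fluorescence, accounting for donor. You can summarize with R(coated)/R(bare), but this assumes an equal boost for both and is not a validated measure of receptor-mediated uptake.

6. Read the ratios together. A rise for bare particles with a fall for coated ones supports recognition of fibrinogen. Matching rises provide no evidence of it. An unchanged coated signal beside a rising bare signal may conceal blockade.

7. Examine the adsorbed protein's folding by circular dichroism, since surface polarity is an unreliable guide. Measure zeta potential too, because protein could increase uptake of the carboxyl particles simply by shielding their charge.

8. Confirm with SR-A1 knockdown or a blocking antibody before naming the receptor.

If cells run short, drop a formulation and keep all four conditions for the other.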